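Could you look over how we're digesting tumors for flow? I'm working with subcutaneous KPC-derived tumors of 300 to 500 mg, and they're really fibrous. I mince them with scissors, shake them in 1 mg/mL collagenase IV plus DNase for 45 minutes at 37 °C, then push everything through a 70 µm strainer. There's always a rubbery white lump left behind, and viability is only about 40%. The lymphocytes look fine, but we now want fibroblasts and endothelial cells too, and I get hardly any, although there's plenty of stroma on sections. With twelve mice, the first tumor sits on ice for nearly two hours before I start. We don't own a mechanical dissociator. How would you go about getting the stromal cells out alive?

Your stromal cells are most likely still in that white lump. Collagenase IV alone releases lymphocytes easily but is too gentle for dense pancreatic stroma, so I'd use a stronger mix and collect cells in rounds, sparing those released early.

Trim away necrotic tissue and mince with two scalpels to about 1 mm. Use 5 mL per tumor per round of RPMI with 2% FBS, 2 mg/mL collagenase I, 0.8 mg/mL dispase II and 0.1 mg/mL DNase I. Shake at 37 °C for 20 minutes, triturate with a cut 1 mL tip, and let the fragments settle. Move the supernatant into cold PBS with 2% FBS and 2 mM EDTA, add fresh warm enzyme to the fragments, and repeat until little remains, usually three rounds. Rinse through a 100 µm strainer without forcing, then spin at 300 to 400 g for five minutes. Collagenase P at 0.5 to 1 mg/mL is a good alternative if the lump persists.

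The low viability probably reflects crushing at the strainer and existing necrosis, with the wait contributing less. Hold tumors whole and submerged in cold medium, and work in batches of four, ideally with a second person dissecting. If viability stays poor, harvest at 200 to 300 mg.

Before the next cohort, split two tumors between the old and new methods, and redigest the old method's lump in the new mix. Plenty of stroma from that lump confirms underdigestion. Compare live cells per milligram using counting beads, gating endothelium as CD45 negative and CD31 positive, and fibroblasts as podoplanin and PDGFRα positive after excluding CD45, CD31 and EpCAM. Keep the scatter gate generous, since a lymphocyte gate will miss them.

Dispase can clip CD4, CD8 and other markers, so test your panel on digested and untreated splenocytes. If staining suffers, omit it or keep your current digest for the lymphocyte portion. If stromal cells are present but scarce, deplete CD45 cells magnetically.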